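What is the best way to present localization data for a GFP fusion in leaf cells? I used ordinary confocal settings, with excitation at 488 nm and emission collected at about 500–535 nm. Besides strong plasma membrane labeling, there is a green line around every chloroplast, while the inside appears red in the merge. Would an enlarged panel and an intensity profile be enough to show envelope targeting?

Your 500–535 nm window is what stands out. With 488 nm excitation, it can collect chloroplast autofluorescence that traces the organelle's edge, even when the interior looks red. Enlarging or profiling that line cannot show that it is GFP.

Acquire a green-channel lifetime image and compare the line with your plasma membrane GFP, typically 2–3 ns, and the usually shorter-lived chloroplast interior. Spectral unmixing against GFP and unlabeled chloroplasts is the alternative. Pursue envelope targeting only if the line has GFP's signature. Until then, claim the plasma membrane and label the rest possible autofluorescence.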